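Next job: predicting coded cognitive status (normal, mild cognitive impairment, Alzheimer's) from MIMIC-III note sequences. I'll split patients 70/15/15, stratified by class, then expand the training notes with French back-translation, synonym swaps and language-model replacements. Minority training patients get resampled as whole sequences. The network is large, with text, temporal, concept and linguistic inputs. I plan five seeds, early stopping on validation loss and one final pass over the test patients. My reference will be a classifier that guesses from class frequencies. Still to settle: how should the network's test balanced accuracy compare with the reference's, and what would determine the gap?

The reference can be worked out directly. Balanced accuracy is the mean of the three class recalls. A classifier that guesses from class frequencies recalls each class with the probability of guessing it, and those probabilities sum to one, so its expected score is one third regardless of imbalance.

Could a large network beat that through memorisation or a pipeline artefact, with no real relationship between notes and labels? That would require information about test labels to reach training or model selection. Here patients are split first, augmentation and resampling affect only training patients, early stopping uses validation data, and the test set is scored once. Copied-forward notes stay with their patient. Memorisation could inflate training performance, but without a real association the expected test score would remain one third, so this concern does not hold up.

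Scarcity matters more. Mild cognitive impairment is seldom coded in intensive care, and paraphrasing adds no independent patients. Its recall will probably be low and unstable. That limits the size and precision of the gap but is unlikely to erase it, because notes on patients with Alzheimer's often mention dementia, donepezil, memantine or dependence on carers. Such mentions are legitimate evidence for predicting coded status, although they would not demonstrate early detection.

The network should therefore clearly exceed the reference. As a rough illustration, recalls of 0.9 for normal, 0.7 for Alzheimer's and 0.1 for mild impairment would give about 0.57 against 0.33. The gap will depend mainly on how explicitly the notes record cognition, how consistently the codes follow that record, and how many distinct minority patients are available. Per-class recalls and counts will show where it comes from.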